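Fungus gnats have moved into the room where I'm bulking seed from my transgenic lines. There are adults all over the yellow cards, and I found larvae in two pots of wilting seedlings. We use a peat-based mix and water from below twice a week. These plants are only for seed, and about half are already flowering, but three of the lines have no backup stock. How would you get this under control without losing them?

Treat every pot now with Steinernema feltiae nematodes or a Bti drench such as Gnatrol, at the label rate. Using both is worthwhile for irreplaceable lines. Apply from above, since most larvae live near the surface, and repeat weekly for at least three weeks to catch new hatchlings. Flowering plants usually come through and set seed, so the seedlings are your main concern.

Water only when the surface has dried, and pour off what remains in the trays after half an hour. Keep the mix slightly moist after applying nematodes, though, and don't let flowering plants wilt. Clear away algae and dead leaves, seal open bags of mix, and replace the yellow cards weekly to track progress.

Move the three precious lines to a clean tray away from the rest, within your containment area. If the wilting seedlings matter, rinse their roots and transplant them into fresh mix. Brown, soft roots suggest rot as well, so isolate those and autoclave the old compost. Collect seed as soon as any ripens, and start any leftover seed on sterile medium as insurance.

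If catches haven't fallen after three weeks, ask your facility manager about a larval growth regulator. For future sowings, add Stratiolaelaps predatory mites at potting, before the gnats can establish.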